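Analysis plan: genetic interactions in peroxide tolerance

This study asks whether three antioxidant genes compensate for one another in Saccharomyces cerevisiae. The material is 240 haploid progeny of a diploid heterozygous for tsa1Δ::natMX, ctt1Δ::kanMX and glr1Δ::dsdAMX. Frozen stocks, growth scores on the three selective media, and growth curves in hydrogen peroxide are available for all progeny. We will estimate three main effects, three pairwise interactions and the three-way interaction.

Genotypes at GLR1 will be established molecularly before any model is fitted. D-serine scores can be considerably less accurate than antibiotic scores. With balanced alleles, random symmetric errors at rate e multiply a locus's effects and interactions by about 1 − 2e, while errors related to fitness can generate spurious interactions. Routine checks are insufficient, because opposing errors cancel in segregation ratios, parents cover few backgrounds, and duplicate pins share systematic faults.

1. Antibiotic scores will serve as working genotypes. All D-serine scores, positive or negative, will be provisional.

2. All 240 phenotyped stocks will undergo colony PCR at GLR1. One flanking primer will be combined with a cassette primer and a native-gene primer, yielding a distinct product size for each allele. Every run will contain both parents and a no-template control.

3. Blank reactions will be repeated. Strains yielding both products will be restreaked and checked for ploidy.

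4. TSA1 and CTT1 will be checked by PCR in about 30 strains covering all eight classes. A confirmed error will trigger typing of that locus in all progeny. Finding none bounds the rate only below roughly 3/30, or 10%, at 95% confidence.

5. If expression or sequence data become available, each gene called deleted will be checked for background signal only.

6. Plate and PCR calls will be cross-tabulated by direction of disagreement, plate and background genotype. Discordant strains will be retested from single colonies.

7. Plate, molecular and final calls will be stored separately, with unresolved calls left missing. Segregation will be reassessed, and log growth rate will be regressed on final genotypes with all interaction terms.

Because evidence on the frequency and cause of dsdAMX miscalls is limited, we will report our own rate. Later crosses may rely on plates alone if these have matched PCR across the same genotypes on our medium.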